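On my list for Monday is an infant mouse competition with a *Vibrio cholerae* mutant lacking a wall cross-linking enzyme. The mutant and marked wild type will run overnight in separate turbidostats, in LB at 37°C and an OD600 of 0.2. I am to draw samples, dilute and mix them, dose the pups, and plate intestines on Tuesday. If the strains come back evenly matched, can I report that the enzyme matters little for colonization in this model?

The word "overnight" gives me pause, since stationary-phase inocula can hide a *V. cholerae* envelope mutant's defect in infant mice. But a turbidostat at OD600 0.2 keeps adding fresh medium, so my cells will still be growing exponentially on Monday. There is no stationary-phase protection to conceal anything. I will run the one group as written, divide each output ratio of mutant to wild type by the input ratio, and take the geometric mean. If it is near 1, I will report that the enzyme matters little in this model.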